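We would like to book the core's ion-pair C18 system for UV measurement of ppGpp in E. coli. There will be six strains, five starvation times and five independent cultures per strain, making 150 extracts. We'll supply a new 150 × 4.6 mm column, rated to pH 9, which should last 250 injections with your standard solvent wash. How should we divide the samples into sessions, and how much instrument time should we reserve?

Thanks for the details. Replication is often the weak point in these requests, but five independent cultures is a sensible design.

Your timetable does assume that a column remains equally good for every analyte until retirement. Samples can leave deposits that ordinary cleaning misses, and a compound that sticks to them has a much shorter usable window. That window should set the batch size.

For ppGpp it can be just 30–50 injections, after which the peak splits into sharp and flat portions, probably because of retained divalent metals. Integrating the sharp portion undercounts by an unknown amount, so strains run late could appear defective, with their replicates all in agreement.

Please reserve about eight sessions, each with roughly twenty extracts from mixed strains and a ppGpp standard every ten injections. Between sessions we'll run 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, and 30 mL of 5% acetonitrile, followed by the organic wash and ion-pair reloading. Allow a few hours each time. That spacing is a starting point, which we'll shorten if the standard deforms.

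Send us pilot extracts spiked at your expected concentrations first. Even a washed column may not quantify ppGpp reliably, particularly at time zero, and in that case you'll need to book a separate anion-exchange run.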